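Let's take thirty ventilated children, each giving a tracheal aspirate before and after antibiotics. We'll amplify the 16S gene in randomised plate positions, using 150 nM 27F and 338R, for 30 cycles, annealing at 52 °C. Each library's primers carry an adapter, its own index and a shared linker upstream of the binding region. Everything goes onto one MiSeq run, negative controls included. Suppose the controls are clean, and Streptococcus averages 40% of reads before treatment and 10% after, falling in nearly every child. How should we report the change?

We should report that the relative abundance of Streptococcus fell after antibiotics, from a mean of 40% to 10% of 16S reads. That is a drop of 30 percentage points, or a fourfold reduction in its share. We should show each child's paired values, state how many of the thirty declined, and give a confidence interval for the change alongside a paired test, such as the Wilcoxon signed-rank test.

We might wonder whether giving each library its own indexed primers could produce the difference, since primer tails can slightly affect which templates amplify best. For that to explain our result, indices that favour Streptococcus would have to land on the pretreatment sample in nearly every child, and their effect would have to be very large. Here the binding region is identical in every library, the shared linker separates it from the index, and plate positions are randomised. Any index effects should therefore add a little scatter, with no consistent direction between before and after.

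The same reasoning covers the fairly permissive annealing temperature and the 30 cycles. These conditions may shift the measured percentages somewhat from the true ones, but both samples from each child experience them, so they give us no reason to doubt such a large, consistent fall. Using one sequencing run removes differences between runs, and the clean controls make reagent contamination an unlikely explanation. Pairing also means that each child serves as their own baseline, so the average is not simply reflecting differences between children.

Our wording should match what we measured, which is the share of the bacterial sequences belonging to the genus. We can write: "In paired tracheal aspirates from thirty ventilated children, the mean relative abundance of Streptococcus fell from 40% before antibiotics to 10% afterwards, with a decrease in nearly every child."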